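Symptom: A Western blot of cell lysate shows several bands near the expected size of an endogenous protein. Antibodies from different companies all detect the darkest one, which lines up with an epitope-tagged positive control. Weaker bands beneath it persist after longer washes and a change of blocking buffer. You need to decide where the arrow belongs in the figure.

This pattern can arise when companies immunize with overlapping stretches of a protein and their antibodies share a cross-reaction. An abundant off-target then outshines a scarce target. Because tags can retard migration beyond their added mass, the control may land beside that off-target while the genuine protein runs below.

Remedy: Keep all plausible bands under consideration. Most importantly, load equal amounts of parental and knockout or knockdown lysate, confirm the depletion yourself, and score each band with every antibody. Look up the immunogens and include an antibody directed elsewhere in the protein. For a position reference, blot untagged, tagged and empty-vector transfections together with an antibody to the protein, and go by the untagged product. If signals are weak, use mRNA data to find a richer source.

Place the arrow at the band that falls with depletion, reacts with antibodies to unrelated regions and migrates like the untagged product. Mark bands that survive effective depletion as probably nonspecific. Being faint and low proves nothing, so without these controls, give apparent sizes only.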